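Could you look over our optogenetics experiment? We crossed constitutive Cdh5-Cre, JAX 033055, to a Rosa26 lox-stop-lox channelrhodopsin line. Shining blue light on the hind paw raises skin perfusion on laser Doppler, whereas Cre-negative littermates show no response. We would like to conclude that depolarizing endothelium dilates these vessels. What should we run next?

Your light may also be firing sensory axons, which can release vasodilators. This driver recombines in nearly all dorsal root ganglion neurons, probably through fleeting embryonic expression, and Cre-negative controls cannot separate the two routes. Evidence across alleles is thin, so count opsin-positive, NeuN-positive neurons in lumbar ganglia from several untreated adults.

Then repeat the illumination with the same allele under Tie2-Cre (JAX 008863), which spares those neurons, confirming endothelial opsin in both crosses. A preserved response supports your interpretation. A lost response implicates neurons, although endothelium may still contribute.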